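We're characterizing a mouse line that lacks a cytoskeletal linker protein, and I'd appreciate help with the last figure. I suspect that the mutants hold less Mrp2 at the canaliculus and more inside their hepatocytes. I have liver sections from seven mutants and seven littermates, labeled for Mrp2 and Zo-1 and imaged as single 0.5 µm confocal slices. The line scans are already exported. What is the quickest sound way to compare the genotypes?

A quick center-to-cytoplasm ratio could make your mutants look nearly normal. Thin slices hit lumen in some canaliculi and microvilli in others, which probably obscures real loss.

Discard the central readings and keep scans with two balanced Zo-1 peaks. Add the Mrp2 in 0.5 µm bands centered on those peaks. Divide by the combined signal from the next 0.5 µm outward and a deeper 1 µm band on each side. Compare mouse averages, expecting lower values with internalization. Because the evidence comes from rats, include mouse tissue with established retrieval as a check.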